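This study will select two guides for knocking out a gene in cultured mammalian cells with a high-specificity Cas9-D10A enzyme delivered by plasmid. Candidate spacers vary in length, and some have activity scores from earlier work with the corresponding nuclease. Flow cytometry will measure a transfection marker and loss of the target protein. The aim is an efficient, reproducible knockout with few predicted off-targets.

**Eligibility.** All opposite-strand, PAM-out pairs spaced up to approximately 100 bp will be tested directly with the chosen nickase. Neither nuclease score nor spacer length will justify exclusion. Guides with poor nuclease activity, including extended and truncated ones, can form effective pairs, so prefiltering could remove the best candidate.

**Measurements.** Three independent transfections will include non-targeting and single-guide controls at constant total DNA. Single-guide wells will not inform ranking, because isolated nicks rarely cause knockout. The endpoint will be (day 10 knockout fraction − background) / day 3 transfected fraction.

**Decisions.** Pairs will be ordered by mean endpoint, with ties judged from replicate variation. A guide will be excluded only if all its pairs are clearly outperformed. Leaders will be repeated and verified by amplicon sequencing across both nicks, and predicted off-targets will resolve ties.

**Limitations.** Evidence for rescue is sparse, so no effect size will be assumed and each pair must demonstrate its own activity. Uniformly weak results will prompt comparison with ordinary or Sniper D10A before any spacer redesign.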